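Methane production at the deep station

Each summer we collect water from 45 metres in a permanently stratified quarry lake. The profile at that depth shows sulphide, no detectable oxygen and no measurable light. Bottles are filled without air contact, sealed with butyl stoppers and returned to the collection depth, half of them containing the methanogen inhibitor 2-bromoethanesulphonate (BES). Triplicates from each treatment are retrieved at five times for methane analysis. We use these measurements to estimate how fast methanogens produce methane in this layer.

The water is anoxic and dark, and it stays that way throughout the incubation. This makes the ordinary inhibitor subtraction appropriate.

In oxygenated, illuminated water, BES can stimulate methane production even where no methanogen activity is detectable. That increase could offset inhibition, so assigning a role to methanogens there takes independent evidence, such as mcrA transcripts. The deep station lacks those conditions, so process its data as usual.

1. Confirm from the field log that the seals held and the bottles stayed at depth. An air leak can suppress methanogens and spoil the rate in either treatment.

2. Check that controls received the same volume of oxygen-free liquid as the BES bottles. Matching the additions keeps dilution and handling from appearing as an inhibitor effect.

3. Convert each reading to methane per litre of sample, including any gas transferred to a headspace. Methane partitions strongly into the gas phase, so both phases must be counted.

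4. Regress concentration against time for each treatment, entering each bottle as one observation. Deep water often starts with abundant methane, and slopes separate new production from that background. Inspect the residuals to make sure a straight line fits.

5. Calculate methanogenic production as the control slope minus the BES slope. This is the production that the inhibitor removed.

6. Calculate the standard error of the difference as √(SEcontrol² + SEBES²). The slopes come from separate bottles, and both contribute uncertainty.

7. Examine the remaining BES slope. A value near zero alongside clear accumulation in the controls indicates effective inhibition. Continued accumulation may mean that some methanogens escaped, making the estimate low.

8. Report both slopes, their difference and its confidence interval, along with the BES dose, depth and temperature. These details tie the estimate to the layer and conditions you measured.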